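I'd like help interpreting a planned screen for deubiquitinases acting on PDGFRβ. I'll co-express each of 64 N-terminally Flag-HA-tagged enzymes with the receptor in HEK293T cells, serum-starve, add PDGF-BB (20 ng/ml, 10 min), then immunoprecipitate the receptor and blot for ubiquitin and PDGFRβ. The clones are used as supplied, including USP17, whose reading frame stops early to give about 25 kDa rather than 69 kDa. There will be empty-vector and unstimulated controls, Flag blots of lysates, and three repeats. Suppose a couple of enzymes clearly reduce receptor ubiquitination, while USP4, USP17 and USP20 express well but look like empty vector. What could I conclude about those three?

Your comparison with empty vector assumes that each clone supplies a working enzyme, and the Flag blot only shows that tagged protein was made. Because the tag is N-terminal, a prematurely terminated product can give an excellent signal.

That matters for USP17. A 25 kDa product is roughly 220 residues, or fewer once you allow for the tag. The USP catalytic domain spans around 300 residues, with the nucleophilic cysteine near its start and the essential histidine and aspartate near its end, beyond residue 300 in USP17. Your fragment should keep the cysteine but lose the rest of the triad and much of the ubiquitin-binding fold. It is very probably inactive, so it would resemble empty vector whether or not full-length USP17 acts on PDGFRβ. Repeats won't change that, and your hits validate the assay without validating this clone.

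For USP4 and USP20, the question is whether the receptor you precipitate comes from cells that also express the enzyme. Hiding a strong effect would require much of it to come from cells lacking the enzyme. That is unlikely, since co-transfected plasmids largely enter the same HEK293T cells and other enzymes scored with the same procedure.

Assuming their sequences are intact, you can conclude that overexpressed USP4 and USP20 do not detectably reduce total PDGFRβ ubiquitination after 10 minutes of PDGF-BB, although effects at other times or on minor chain types remain possible. USP17 should be recorded as untested, because the construct is truncated within its catalytic domain. Retest it with a sequence-verified full-length clone alongside a catalytic cysteine mutant, confirming the band size and ideally its activity with a ubiquitin-based probe.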